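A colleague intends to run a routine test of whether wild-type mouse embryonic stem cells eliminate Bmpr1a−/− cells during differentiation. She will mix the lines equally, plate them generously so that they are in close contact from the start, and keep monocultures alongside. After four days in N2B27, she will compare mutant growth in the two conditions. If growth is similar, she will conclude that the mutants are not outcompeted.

The monoculture comparison is sound, but the generous plating undermines her proposed conclusion. These mutants are removed efficiently at low density and increasingly spared as density goes up. Similar growth in crowded wells would therefore not rule out competition.

The main revision is to begin with 40,000 cells per genotype in each well of a 12-well plate, with monocultures at 80,000. As reports from different labs conflict, she should also establish the trend in her own cultures. Triplicates at totals of 40,000, 80,000, 160,000 and 320,000 will do, provided that controls are density-matched and feeding is identical.

On days three and four, she should express mutant numbers as multiples of the number plated, then divide coculture by monoculture. A quotient that is low in sparse wells and approaches one in dense wells shows that crowding masks elimination, although it leaves the mechanism open.

Dense plating remains adequate for detection if it reproducibly shows elimination against healthy controls, and it is necessary for questions about confluence. For this test, I recommend starting at 80,000 total and adjusting according to the series.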